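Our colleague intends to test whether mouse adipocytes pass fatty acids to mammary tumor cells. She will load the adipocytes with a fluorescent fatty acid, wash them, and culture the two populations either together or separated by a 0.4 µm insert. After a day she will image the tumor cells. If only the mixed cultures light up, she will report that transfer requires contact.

That conclusion needs another arm. Lipid label from neutrophils can reach dormant colorectal cancer cells through conditioned medium despite a negative 0.4 µm insert. The observation is qualitative, and whether adipocytes behave similarly is an open question she can easily test. She should put unfiltered medium from labeled, washed adipocytes on the tumor cells. Because stray dye or debris could mimic transfer, she should include final-wash and probe-only controls, check donor viability, and confirm any signal with isotope-labeled fatty acid. I recommend withholding the contact claim until that arm is read.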